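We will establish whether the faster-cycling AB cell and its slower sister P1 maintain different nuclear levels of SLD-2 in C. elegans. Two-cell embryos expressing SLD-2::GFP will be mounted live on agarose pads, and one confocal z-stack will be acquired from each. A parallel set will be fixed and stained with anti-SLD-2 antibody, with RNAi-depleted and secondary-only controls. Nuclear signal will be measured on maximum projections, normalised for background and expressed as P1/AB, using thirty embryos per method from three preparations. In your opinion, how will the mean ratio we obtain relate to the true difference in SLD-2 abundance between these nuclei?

Timing deserves the first look, since a single stack could catch the sisters at different points in their cycles. Both nuclei form together, and AB divides roughly two minutes before P1 in a cycle of about fifteen minutes. For most of that period, both are intact and have had equal time to import protein. A stack taking tens of seconds adds little mismatch. A large transient difference is expected mainly when AB's envelope becomes permeable before P1's, but this window is brief and recognisable. Even if one embryo in ten slipped through with a ratio inflated by 50%, the mean would shift by only about 5%. Excluding embryos with newly forming nuclei or AB entering mitosis removes most of that.

Maximum projections also measure brightness, which follows concentration more closely than total content. Nuclei roughly 8 to 10 micrometres across are much thicker than a confocal section of about one micrometre, so modest size differences barely affect brightness. They do affect content, since 10% in diameter means about 30% in volume. The sisters lie at similar depths, so attenuation should largely cancel, provided the detector is unsaturated.

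The mean P1/AB ratio should therefore be a fair estimate of relative nuclear SLD-2 concentration, to within roughly 10 to 15%, with cycle asynchrony unlikely to create or hide a substantial difference. Agreement between GFP and RNAi-validated staining would support that reading for the native protein. If total molecules per nucleus are wanted, the ratio should be multiplied by the nuclear volume ratio from the same stacks.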